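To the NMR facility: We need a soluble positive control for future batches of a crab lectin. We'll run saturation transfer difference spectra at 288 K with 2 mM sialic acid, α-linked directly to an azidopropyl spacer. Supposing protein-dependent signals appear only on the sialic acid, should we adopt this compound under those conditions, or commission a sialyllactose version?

Reply: Settling on one sugar because it alone responds can be risky, since a method with its own detection requirements overlooks contacts that don't meet them. With sialyllactose, galactose can help hold the ligand while its resolved protons show nothing, and removing it can abolish detectable binding.

That mistake needs an unseen part that is present during the test and removed afterwards. Your compound has no second sugar, and any help from the spacer stays with it.

Adopt the compound you have. Its signals would show that this very molecule binds, so use it for each batch at 2 mM and 288 K, and skip the synthesis.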